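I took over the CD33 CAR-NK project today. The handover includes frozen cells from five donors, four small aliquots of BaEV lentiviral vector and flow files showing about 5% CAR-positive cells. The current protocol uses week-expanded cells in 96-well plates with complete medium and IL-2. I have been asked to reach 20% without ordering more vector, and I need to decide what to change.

More vector per well would drain my stock for little return, so I will change viscosity. A roughly fivefold gain is plausible without hurting the cells. BaEV suits this because the effect seems to depend on receptors that NK cells express. I will calibrate methylcellulose by viscometer at 37°C, make each well 3 centipoise including all additions, and wash after 24 hours. I should resist going thicker, since efficiency falls again. Enhancers are less effective and pointless on top. The evidence is still slim, so I will run unthickened wells alongside and count live CAR-positive cells on day nine.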